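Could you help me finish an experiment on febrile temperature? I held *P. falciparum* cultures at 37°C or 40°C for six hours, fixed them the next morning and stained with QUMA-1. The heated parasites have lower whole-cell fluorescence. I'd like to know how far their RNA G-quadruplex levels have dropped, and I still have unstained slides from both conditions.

First find out whether the missing fluorescence came from RNA. In fixed *P. falciparum*, a large part of QUMA-1 staining seems to depend on nuclear DNA and only a portion on RNA, unlike in human cells. If heating delayed development, your parasites could be dimmer simply because they contain less DNA. The dye's behaviour here is not well quantified, so use those spare slides as follows.

1. Permeabilise slides from each temperature. Assign them to buffer, DNase at around 0.12 U/µl, RNases A plus T1, or combined enzymes, and incubate at 37°C for one hour.
2. Label with 1 µM QUMA-1 and DAPI, leaving an extra slide unstained. Make sure DNase abolishes nuclear DAPI staining.
3. Select parasites at the same developmental stage, and measure nuclei apart from cytoplasm if possible.
4. Divide the intensity lost with each enzyme by the background-subtracted buffer intensity to get a rough sensitive fraction.

Compare temperatures using only the component that survives DNase and is lost with RNase. If that falls, you can report reduced candidate RNA quadruplex signal.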